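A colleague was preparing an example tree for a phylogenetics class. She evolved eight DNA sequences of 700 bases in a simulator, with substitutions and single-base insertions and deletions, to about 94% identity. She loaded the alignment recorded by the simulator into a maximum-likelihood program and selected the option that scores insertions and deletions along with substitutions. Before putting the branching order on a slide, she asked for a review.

The alignment came straight from the simulator, so every column holds truly homologous bases. Modeling indels can lose its topological advantage, even at 94% identity, when an aligner such as ClustalW merges unrelated bases into columns that the model must explain with false histories. No aligner touched these sequences. The events are also one base long, as a column-by-column model assumes. Her choice is sound, and treating gaps as missing would discard useful information. She should keep the setting, compare her tree with the generating tree as usual, and make the slide.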